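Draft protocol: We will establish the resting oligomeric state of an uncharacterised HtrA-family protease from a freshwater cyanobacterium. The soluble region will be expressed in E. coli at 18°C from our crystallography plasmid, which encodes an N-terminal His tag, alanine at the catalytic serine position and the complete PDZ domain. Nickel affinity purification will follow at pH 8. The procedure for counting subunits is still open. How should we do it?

Comments: Before choosing an instrument, note that this plasmid encodes a variant built for another job. A modification that is harmless for one purpose may disturb the very property that the next project measures, and better instruments will only describe the variant more precisely.

The modification that concerns me is the missing serine. In one Gram-positive HtrA, that substitution gives mainly hexamers from an otherwise monomeric ectodomain. Whether captured peptides or changes in the protein itself are responsible is unknown, so refolding is no safeguard. For your enzyme this is only a suspicion, and many HtrAs really are trimers or larger. Still, the draft could not distinguish a natural assembly from an overcount caused by the mutation. A direct comparison should settle it:

1. Revert the alanine to serine, leaving the tag and boundaries unchanged.
2. Purify both proteins natively by nickel affinity and size exclusion, retaining all peaks.
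3. Verify that the wild type is full length by SDS-PAGE and digests β-casein, starting with 10 µM each at 37°C.
4. Run both on a calibrated sizing column at 10, 50 and 200 µM, without presuming a trimer. Divide apparent mass by sequence mass, and resolve doubtful ratios by light scattering.
5. Assign the state from intact, active, substrate-free wild type, and label any species unique to the variant as mutant-associated. If intact wild type is unobtainable, call the assignment provisional.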